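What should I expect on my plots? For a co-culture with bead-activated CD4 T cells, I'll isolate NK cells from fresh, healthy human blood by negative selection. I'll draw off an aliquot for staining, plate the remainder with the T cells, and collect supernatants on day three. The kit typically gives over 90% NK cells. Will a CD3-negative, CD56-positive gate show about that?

The common worry is that isolation antibodies will block staining, but negative selection leaves your NK cells untouched.

A subtler issue is whether a marker still identifies its usual owner in your setting. Chromatin researchers face this with MPP8, a protein used to track the HUSH silencing complex that also binds the genome without it. In co-culture, CD3 likewise ceases to mean only T cells, because NK cells can acquire it, and a CD3-negative gate then undercounts them.

For that to happen, however, the stained cells must have met the activated T cells. Your aliquot comes out before plating, so it holds freshly isolated NK cells, for which conventional gating works. Use your usual live, single, CD3-negative, CD56-positive gate, and expect one dominant population at about the kit's usual purity.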